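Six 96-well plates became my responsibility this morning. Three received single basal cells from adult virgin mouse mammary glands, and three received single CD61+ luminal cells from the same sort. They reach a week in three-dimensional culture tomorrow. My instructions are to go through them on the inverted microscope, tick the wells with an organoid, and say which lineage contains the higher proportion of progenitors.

What would an unticked well mean? It could hold a productive clone too small to see. That happens mostly on the luminal side, where my estimate could be roughly twofold low, so ticks alone might separate two equally progenitor-rich lineages.

I'll record them anyway, leave the cultures unfixed, and transfer each dissociated well, ticked or not, into its own secondary colony assay. Invisible clones go in whole. Any epithelial colony a week later makes the source well positive. My table needs two columns per lineage: the proportion of positive wells and the median colony-forming cells per positive clone.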